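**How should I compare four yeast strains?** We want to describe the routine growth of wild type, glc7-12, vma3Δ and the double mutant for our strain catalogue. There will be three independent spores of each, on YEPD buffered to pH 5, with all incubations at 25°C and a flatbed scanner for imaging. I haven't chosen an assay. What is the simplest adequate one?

**Best answer:** A conditional mutant on a specialised medium calls for a moment's thought, since the recipe can change which temperatures it tolerates. In particular, pH 5 YEPD lets glc7-12 grow at 37°C, by an unknown mechanism, although its vma double mutant grows very poorly there.

For that to matter, there must be a temperature block for the medium to relieve. Your cells never leave 25°C, which is permissive anyway.

Use an ordinary spot assay. Match the culture densities, spot tenfold dilutions of all four genotypes on each plate, and scan daily. Expect the double mutant to resemble vma3Δ.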